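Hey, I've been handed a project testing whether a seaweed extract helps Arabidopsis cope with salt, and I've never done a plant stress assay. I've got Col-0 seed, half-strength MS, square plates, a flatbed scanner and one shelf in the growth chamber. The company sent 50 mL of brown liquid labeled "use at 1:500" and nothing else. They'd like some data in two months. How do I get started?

Start with a root growth assay on vertical plates, which takes about two weeks per run.

- Prepare half-strength MS with 1% agar and 0.5 g/L MES at pH 5.7.
- Sterilize seed in 20% household bleach for ten minutes, rinse five times, sow, and chill at 4°C for three days.
- Grow upright at 22°C with 16-hour days, sealed with micropore tape.
- After five days, transfer eight similar seedlings to each treatment plate and mark the root tips.
- Scan seven days later, measure new root growth in Fiji, and weigh the shoots.

First, pilot 0, 75, 100 and 125 mM NaCl and choose the dose that roughly halves growth. Then test no extract, 1:2000, 1:500 and 1:250, each with and without salt, to distinguish salt protection from general growth promotion. Use four plates per condition, treat each plate as one replicate, and shuffle shelf positions. Three runs started a week apart will fit your deadline.

Spin down and filter-sterilize the extract, add it to agar cooled to 55°C, and check pH and conductivity on a spare sample. Ask the company for its composition, since potassium alone can ease salt stress and may warrant a matched control. If it's meant as a foliar spray, follow up by spraying potted plants.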